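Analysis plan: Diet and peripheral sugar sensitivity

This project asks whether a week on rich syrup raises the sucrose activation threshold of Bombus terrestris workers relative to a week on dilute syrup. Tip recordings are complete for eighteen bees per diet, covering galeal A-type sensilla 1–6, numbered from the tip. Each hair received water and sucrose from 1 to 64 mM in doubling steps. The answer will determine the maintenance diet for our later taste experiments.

Counts at low concentrations arise from both sugar-driven and water-driven firing, which spike sorting cannot separate. Water contributes more in sensilla 4–6, and its contribution probably fades as sucrose rises, as it does with nonstimulating sugars. Blank subtraction or an additive position term would therefore understate sugar responses. This error need not cancel between diets, because a change in water firing could pass for a change in sugar sensitivity.

The comparison will therefore use only sensilla 1–3 from every bee. Since support for the positional pattern is limited, we will confirm it in both groups' water traces and check residual background with lactose in spare bees before opening the sucrose data.

We will count spikes 0.1–1.1 seconds after contact, discarding the extra spike in doublets under 2.5 ms. The model will be `spikes ~ diet * concentration + (1|bee) + (1|bee:hair)`, with concentration categorical. Each diet's threshold will be its lowest concentration significantly above water after Holm correction, reported with the preceding step. Any claimed diet effect must also be supported by interaction contrasts.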